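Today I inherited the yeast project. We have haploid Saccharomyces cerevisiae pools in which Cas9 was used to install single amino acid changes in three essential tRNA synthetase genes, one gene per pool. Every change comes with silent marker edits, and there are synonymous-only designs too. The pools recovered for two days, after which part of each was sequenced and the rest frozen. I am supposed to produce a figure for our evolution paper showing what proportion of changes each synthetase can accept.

I could count the detected variants this afternoon, but what would detection mean? A cell with a newly broken gene may still be running on synthetase made before the edit, and even an arrested cell contributes DNA. If one synthetase has more reserve, its defective variants could hang around longer. All my bars could be too tall, each by a different amount, and I have no correction factor for that.

So I need further growth, and above all a shared endpoint where all three pools have largely stopped losing variants.

First I will get editing coverage from the share of synonymous designs in the existing reads. Then I will thaw the pools, expand them overnight and take generation zero. Each goes into three cultures held at OD600 0.5 or less. Every transfer needs roughly 1,000 edited cells per variant, so if only a tenth are edited, I must move 10,000 cells per variant.

I will add up log2(final OD/starting OD) across passages and collect at 5, 10 and 15 generations. Reads count only if they carry both the substitution and its markers. At matched depth per variant, I will plot the share of edits with fewer than about ten reads over time. Fifteen generations is a starting guess with limited bacterial support, so if any yeast curve is still rising, all the pools keep going.

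Each bar will show substitutions present at the common plateau divided by substitutions designed, with the fall from the two-day value beside it.

Waiting can also cost me viable slow growers. For variants starting with five or more reads, I will fit log frequency against generations, weight by inverse Poisson variance and subtract the modal slope. Strongly negative survivors get marked as impaired or still disappearing.

Finally, I want to see active-site changes depleted and independently built pools agreeing. I will remake any surprising survivor on its own before calling it functional.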